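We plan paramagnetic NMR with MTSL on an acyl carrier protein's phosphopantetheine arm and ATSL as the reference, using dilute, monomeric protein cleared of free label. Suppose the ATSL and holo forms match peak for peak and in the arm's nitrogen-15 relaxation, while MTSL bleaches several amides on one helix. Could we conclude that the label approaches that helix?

You're using a chemical cousin as a baseline, which misleads when the cousin makes contacts of its own. On a flexible arm, ATSL can cause two long-lived states, probably by docking, and the doubled peaks distort intensity ratios even though the mass is right. That's why people start with ascorbate-reduced MTSL.

For that to affect you, ATSL would have to split peaks or restrain the arm. Your supposed spectra exclude the first, and the relaxation comparison excludes the second. Those are the checks that qualify ATSL as a reference.

So yes, keep it and read the result normally. Report that the label comes within roughly 10 Å of the bleached amides at least transiently, which is as much as bleaching ever establishes.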